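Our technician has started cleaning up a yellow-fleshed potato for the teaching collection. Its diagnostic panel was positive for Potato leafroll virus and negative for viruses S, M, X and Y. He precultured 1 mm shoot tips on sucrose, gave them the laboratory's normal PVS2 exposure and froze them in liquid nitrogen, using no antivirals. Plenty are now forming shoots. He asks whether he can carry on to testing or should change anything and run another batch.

He can carry on. Plentiful regrowth would be a concern if freezing alone had to remove a stubborn virus such as S or M. In that case, infected cells near the meristem probably survive an ordinary treatment, and it can be worth prolonging PVS2 until only a few percent of frozen tips make shoots.

His panel found only leafroll virus, which is confined to the phloem. The meristem cells that come through freezing lie above the developed vascular tissue, while the older cells that harbor this virus are largely killed. A normal exposure can therefore clear it, and a harsher one would throw away useful plants.

He should label each regenerant as a separate line and test it by RT-qPCR after three months, with the infected stock as a positive control. Negative lines should spend three months in the greenhouse and then be tested again, because a low level of virus can escape the first assay. Any line that passes both times can go into the collection.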